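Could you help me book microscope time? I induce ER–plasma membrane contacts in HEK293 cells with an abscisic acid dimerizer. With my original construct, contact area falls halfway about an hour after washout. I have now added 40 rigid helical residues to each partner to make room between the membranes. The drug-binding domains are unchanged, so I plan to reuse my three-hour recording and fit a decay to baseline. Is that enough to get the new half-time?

Book a longer session, and let the fit find its own endpoint. Identical binding domains do not ensure identical recovery. Your inserts add about 12 nm (80 × 0.15 nm), so expect contacts that appear earlier, spread into larger patches, clear more slowly and level off higher. Forcing that decay to baseline would distort its rate.

1. Run an open-ended pilot, because the size of the slowdown must be measured in your cells. Continue until the tail is stable.
2. Compare both constructs at equal expression, dose and washing. Extra expression also enlarges contacts.
3. Obtain contact area fraction from the plasma membrane partner using a top-hat filter and Otsu threshold, omitting intracellular puncta present before treatment.
4. Fit A(t) = P + (A_peak − P)exp(−k_off·t) with the plateau P free. Give ln2/k_off together with (P − A₀)/(A_peak − A₀), the fraction remaining above the pretreatment area A₀.

State the observation window beside any residual, since it may clear later. If thorough reversal matters more than room between the membranes, keep your original construct.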